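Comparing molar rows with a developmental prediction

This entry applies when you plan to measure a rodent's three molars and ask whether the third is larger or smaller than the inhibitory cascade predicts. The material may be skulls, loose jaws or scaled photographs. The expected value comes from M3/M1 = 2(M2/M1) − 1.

Calling a single measurement "size" is customary, but that choice can determine the answer. Cotton mouse third molars are longer than predicted yet smaller than predicted in length-times-width area. In other species, this needs checking.

1. Record each molar's maximum length and width, because they can change differently along the row.
2. Test length and length-times-width area against their own predictions, because neither is known to be better.
3. Use identical specimens, so that sampling cannot explain a disagreement.
4. Report both directions by name, so that readers know what each describes.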